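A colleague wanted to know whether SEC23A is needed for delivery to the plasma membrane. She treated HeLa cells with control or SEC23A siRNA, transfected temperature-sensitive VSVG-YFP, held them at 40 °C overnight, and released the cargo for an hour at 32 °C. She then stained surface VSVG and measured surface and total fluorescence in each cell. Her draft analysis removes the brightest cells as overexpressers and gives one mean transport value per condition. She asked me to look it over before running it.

Trimming bright cells and averaging the rest is customary, but here it discards the cells most likely to show a defect. SEC23B probably handles modest loads alone, so losing SEC23A matters mainly when cargo is abundant. Expect roughly 10% inhibition in low-to-medium expressers and 30% in high expressers, though these guides rest on limited evidence.

I advised her to keep all healthy, cargo-positive cells, including those without surface stain, and to rule out detector saturation and limiting antibody. Each cell's transport is surface divided by total fluorescence, both background-corrected. Before comparing conditions, she should define high expression as, say, the top fifth of each replicate's controls, split the remainder into low and medium, and apply those boundaries to the knockdown.

For every class and replicate, she should report R, the knockdown median divided by the control median. Her main test is log R against zero in high expressers across independent replicates. Plotting transport against expression will show whether the curves separate as load rises in her own cells.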